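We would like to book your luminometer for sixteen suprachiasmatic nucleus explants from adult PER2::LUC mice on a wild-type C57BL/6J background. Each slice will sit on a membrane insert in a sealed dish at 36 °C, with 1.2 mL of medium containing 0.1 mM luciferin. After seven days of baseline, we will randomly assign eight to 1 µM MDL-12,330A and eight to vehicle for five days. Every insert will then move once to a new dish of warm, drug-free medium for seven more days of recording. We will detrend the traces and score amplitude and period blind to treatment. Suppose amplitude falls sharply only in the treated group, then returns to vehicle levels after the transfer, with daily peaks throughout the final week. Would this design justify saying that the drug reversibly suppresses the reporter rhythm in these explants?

A fall in amplitude could come from ordinary damping, depleted medium or declining slice health. Your vehicle explants spend the same time in the same volume, though, and assignment is random, so a sharp fall confined to the treated group points to the drug. The baseline week also lets you compare each slice with itself, which deals with differences in starting brightness.

Recovery needs more thought, because moving an explant to fresh medium can itself boost and reset its rhythm. Both groups receive that transfer once, and you are comparing them over the same days afterwards, so the general boost is accounted for. Could it briefly disguise lasting damage? A single rebound peak might, but a week of daily peaks at vehicle amplitude requires a working oscillator. Substantial cell death should leave a deficit relative to the controls, and enough drug carried over on the insert to matter would hinder recovery. Neither would readily produce the result you describe.

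The luminometer sums light from the whole slice, so weaker oscillations in each cell and strong oscillations drifting out of phase can look alike. Reduced light production by luciferase could also lower the amplitude, and the transfer might help recovery by resynchronizing cells. These possibilities would matter if you claimed that cellular clocks had stopped, that adenylyl cyclase inhibition was responsible, or that recovery needed no stimulus. Under each of them, however, the explant's reporter rhythm is suppressed during treatment and restored after washout, which is all your sentence says.

Five days of treatment provides several cycles for judging amplitude, even allowing for some distortion from detrending near the transitions. Period may be poorly defined while the traces are flat, but your claim does not rest on it. Eight explants per group, scored blind, is reasonable for an effect this large.

Yes, I would be confident saying that the drug reversibly suppresses the reporter rhythm in these explants. Book the luminometer and run the design as written.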